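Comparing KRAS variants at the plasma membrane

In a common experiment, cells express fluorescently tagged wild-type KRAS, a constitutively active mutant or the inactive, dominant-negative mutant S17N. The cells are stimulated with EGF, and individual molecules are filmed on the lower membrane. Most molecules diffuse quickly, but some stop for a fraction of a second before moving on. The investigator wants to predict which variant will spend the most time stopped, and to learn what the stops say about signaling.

The important detail is that S17N, although inactive, grips its exchange factor several times more tightly than wild-type does. Transient immobilization reports binding to any slow partner, upstream or downstream. After EGF, the exchange factor SOS1 is trapped about twice as much as the effector BRAF. This probably explains why S17N can rank first, followed by oncogenic mutants and then wild-type. Activity orders only the last two.

1. List each variant's activators and effectors, and track them under the same stimulation.
2. Estimate trapping roughly as Σ pᵢfᵢ, where pᵢ is the fraction of time in each free or bound state and fᵢ is that state's trapped fraction.
3. Use serum-starved or receptor-inhibited wild-type as the low reference. S17N is unsuitable.
4. Image below one molecule/µm², before EGF and at matched times afterward. Wild-type can peak at two minutes and subside by five, while G12D rises more slowly.
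5. With 33 ms frames, start with tracks of at least ten frames, a 50 nm detection radius and a five-frame minimum residence. Check these against your localization precision. Report trapped time divided by tracked time, event frequency and zone size.
6. Separately, score molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
7. Compare zone-size distributions with those of each partner. SOS1 zones tend to be slightly larger than BRAF zones, whereas durations discriminate poorly.
8. Image the suspected partner in a second color, comparing area-normalized pair distances against an inert membrane protein, and measure GTP loading by pull-down. High trapping, low loading and activator colocalization together suggest unproductive upstream binding.

The evidence for this ranking is narrow, and results differ between laboratories. It may fail without stimulation or with weak SOS1 recruitment, so check it in your cells, and deplete SOS1 before claiming causation.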